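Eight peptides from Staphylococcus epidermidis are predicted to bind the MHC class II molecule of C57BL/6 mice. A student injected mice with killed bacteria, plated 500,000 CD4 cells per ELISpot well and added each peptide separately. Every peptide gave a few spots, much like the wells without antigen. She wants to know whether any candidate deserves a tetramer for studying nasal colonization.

Rejecting all eight would confuse rarity with absence. Expected spots equal background plus cells plated times responder frequency. If bacterial priming divides the response until that frequency is one in 100,000, only five extra spots appear.

Therefore, raise the frequency by immunizing with each peptide in adjuvant. Because that bypasses processing, recall with whole killed bacteria as well as peptide, in separate wells containing presenting cells. Subtract no-antigen counts, and require both responses to exceed those of adjuvant-only mice.

The sensitivity gained is unmeasured, and only tetramer staining after colonization confirms usefulness.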